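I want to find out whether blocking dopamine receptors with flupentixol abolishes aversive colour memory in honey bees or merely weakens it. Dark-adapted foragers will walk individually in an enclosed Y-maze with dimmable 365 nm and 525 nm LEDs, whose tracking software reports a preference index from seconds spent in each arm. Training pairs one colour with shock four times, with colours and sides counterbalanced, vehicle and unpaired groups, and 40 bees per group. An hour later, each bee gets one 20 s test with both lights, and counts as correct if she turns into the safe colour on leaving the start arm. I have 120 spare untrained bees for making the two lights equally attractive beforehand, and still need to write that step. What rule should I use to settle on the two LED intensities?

The software makes it tempting to adjust the lights until the preference index is zero, but that balances time spent, and my test scores the first turn. Time in an arm also depends on walking speed, pausing and willingness to leave. Bees could turn mostly towards UV, then linger in green, and give me an index of zero with a strongly biased first choice.

Matching photon flux would not settle it either, since dark-adapted bees are likely to be drawn much more strongly to UV. Nor can I assume that turning up green will keep adding attraction. Phototaxis levels off in bright light, and a strong pull towards whichever light she sees first could override memory while still giving an even split. I should keep green just bright enough for reliable walking and dim the UV against it.

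Counterbalancing stops a colour bias from masquerading as learning, but it does not restore sensitivity. If nearly every bee turns to UV, those with UV safe are at ceiling, and those with green safe need a strong memory to overcome it. A weakened memory could then average close to 50% and look abolished. The unpaired groups would reveal the bias only after I had spent the bees.

Each spare bee should supply one first turn, because repeated runs change both adaptation and familiarity. She should also have the same light exposure without shock and the same hour's wait as the experimental bees, since sensitivity recovers in darkness. Sixty choices give a 95% margin of about 13 percentage points, enough to catch a large bias, though not to prove equality. I am fairly sure this is the right quantity to balance, even at that precision.

My rule will be to choose the intensities at which untrained bees split their first turns evenly in the actual 20 s test, with sides alternated. I will fix green, test 20 bees at each of three widely spaced UV levels, and estimate the 50% point against log intensity. The remaining 60 will check that setting, which I will lock for training and testing if 24 to 36 turn to UV. Otherwise I will refit and check with fresh bees before training.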